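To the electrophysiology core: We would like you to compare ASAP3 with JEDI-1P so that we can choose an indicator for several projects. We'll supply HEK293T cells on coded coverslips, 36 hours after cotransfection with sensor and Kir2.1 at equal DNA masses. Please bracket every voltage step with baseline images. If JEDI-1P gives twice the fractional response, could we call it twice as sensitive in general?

Unequal bleaching needn't trouble us, because the bracketing images let us correct for it. Our question concerns the accessory protein present in both arms. Giving two reporters the same partner seems fair, but a partner that acts on reporters may handicap one more than the other, and then its effect doesn't divide out.

Under your conditions, Kir2.1 removes about half of the ASAP3 response, but only about 15–30% of the JEDI-1P response. That alone would make otherwise equal sensors differ roughly one-and-a-half-fold. A twofold result would therefore overstate JEDI-1P's advantage for any project without the channel.

Kir2.1 reduces the amplitude of these indicators and displaces their midpoints positively even under clamp. It probably does so through contact with the sensor, and needs no ion flow, so we can't compensate for it at the amplifier. Please send each sensor both with and without the channel. We will normalize to −120 mV, take ΔF = F(−120) − F(+80), and report each loss as 1 − ΔF(with channel)/ΔF(alone). Base your general claim on the sensor-only cells. For projects needing hyperpolarization, titrate Kir2.2 against resting potential and send us those cells for the same check.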